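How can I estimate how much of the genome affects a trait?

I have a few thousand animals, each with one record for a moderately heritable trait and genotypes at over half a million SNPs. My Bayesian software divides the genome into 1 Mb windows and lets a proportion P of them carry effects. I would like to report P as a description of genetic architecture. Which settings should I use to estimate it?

Best answer: Data like yours arise because adding markers is much cheaper than recording more animals. Each window ends up with hundreds of SNPs, probably enough to fit residual noise, so a model with one common effect variance can include nearly every window. Giving windows their own variances merely leaves P near its initial value, since a tiny variance can substitute for exclusion.

Estimate P on about 50,000 evenly spaced SNPs with a common variance. Dropping markers does not move the causal loci. Within an included window of m SNPs, use inclusion probability min(1, 10/m). Each iteration, draw P from Beta(1 + w, 1 + W − w), where w of the W windows are included. Start chains at 0.04 and 0.4, and distrust answers that track those starts or approach one.

Then hold P at that posterior mean while fitting all SNPs, using min(1, 2/m) and a recalculated variance prior.

Support for this comes only from limited simulation, so check that you can recover a known P from traits simulated on your genotypes.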